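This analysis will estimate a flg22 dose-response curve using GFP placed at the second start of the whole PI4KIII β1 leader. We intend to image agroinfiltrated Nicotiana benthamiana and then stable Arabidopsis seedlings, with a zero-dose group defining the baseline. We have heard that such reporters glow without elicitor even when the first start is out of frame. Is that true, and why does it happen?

Yes, a frameshift alone leaves resting fluorescence in agroinfiltrated N. benthamiana. In all likelihood, some scanning ribosomes miss the first start and initiate at the second. Adding both a strong Kozak context at the first start and a 15-nucleotide spacer between the starts removes visible resting GFP while retaining the flg22 response. Control is tight in stable Arabidopsis, although infiltrated leaves can still hold some resting protein. We will therefore use frameshift, context and spacer together, and take the baseline and final curve from the stable seedlings.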